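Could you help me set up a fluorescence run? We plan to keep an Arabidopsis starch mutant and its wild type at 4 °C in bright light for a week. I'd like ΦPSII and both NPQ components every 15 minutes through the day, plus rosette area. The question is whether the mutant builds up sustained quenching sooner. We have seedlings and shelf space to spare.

Begin with one reading an hour. Faster saturating-pulse measurement is reported to inhibit chilled Arabidopsis substantially, so your 15-minute curves could partly reflect the measuring. The observation is preliminary, and whether pulses or accompanying darkness are responsible is unknown.

Record Fo and Fm before each dawn, giving Fv/Fm = (Fm − Fo)/Fm. Each daytime hour, take F′ and Fm′, then give two minutes of darkness and another pulse for Fm″. ΦPSII is (Fm′ − F′)/Fm′, fast NPQ is Fm/Fm′ − Fm/Fm″, and slow NPQ is Fm/Fm″ − 1.

Use your spare seedlings to check this schedule, since hourly is workable but not known to be harmless. Give matched plants of both genotypes the same cold and light without daytime pulses or dark periods. Include them in the same run, because fluorescence values shift between runs. Compare predawn Fv/Fm, final ΦPSII and rosette growth.

If the hourly plants lag, try wider spacing and check again. Stay off the 15-minute schedule unless it passes that comparison itself.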